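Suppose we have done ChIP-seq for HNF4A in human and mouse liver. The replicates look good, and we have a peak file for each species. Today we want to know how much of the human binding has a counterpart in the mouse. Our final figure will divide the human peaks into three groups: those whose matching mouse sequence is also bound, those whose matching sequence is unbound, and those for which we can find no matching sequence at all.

Cross-species coordinates come from alignment pipelines, which find anchoring matches, build outward from them, and filter the results. Each pipeline makes these choices differently, so each loses regions that another keeps. When liftOver says "Deleted", you have learned only that its chains lack your region. No threshold can retrieve something that isn't in the file.

So we consult two sources. First, get the human-to-mouse chains and an independently built multispecies alignment, such as Ensembl EPO for mammals. One assembled from those same chains would inherit their omissions. Put everything on matching assemblies.

Second, run liftOver with minMatch at 0.1.

Third, look up all the same peaks in EPO, accepting any with at least one base opposite a mouse base rather than a gap.

Fourth, and this matters most, call a peak non-alignable only when both sources fail. With N peaks, A placed by liftOver, B by EPO and C by both, that fraction is 1 − (A + B − C)/N. Notice that A can equal B while C is well below either. Matching totals can hide different peaks.

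Fifth, call an alignable peak conserved if its mouse region overlaps a mouse HNF4A peak, and alignable but unbound otherwise.

How much does this buy you? The third group might shrink by about half. The evidence for that size is thin, though, so never just divide by two. Count your own peaks placed by both sources, each alone, and neither. Because a union also collects false alignments, confirm that shared placements agree and that some rescued peaks have the expected flanking genes. Then repeat the downstream comparisons, demanding more aligned bases.

Your comparison of conserved with non-conserved binding may barely move. But our figure displays the third group itself, so it needs both sources, and its label should read "not alignable by either method".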